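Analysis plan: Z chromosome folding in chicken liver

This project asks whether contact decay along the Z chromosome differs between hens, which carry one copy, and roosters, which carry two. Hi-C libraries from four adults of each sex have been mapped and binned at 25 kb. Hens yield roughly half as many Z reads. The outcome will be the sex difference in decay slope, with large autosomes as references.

Where homologs pair somatically, as in flies, a single copy may refold and decay more slowly merely because it has no partner. Chicken homologs are normally unpaired in somatic tissue, so the Z folds alone in both sexes and no pairing control is needed.

We will downsample raw cis counts to equal coverage, balance each chromosome without its first two diagonals, and regress log median contact on log distance over a shared linear range. A Z difference exceeding the variation among birds and autosomes will be reported as a sex difference in folding.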